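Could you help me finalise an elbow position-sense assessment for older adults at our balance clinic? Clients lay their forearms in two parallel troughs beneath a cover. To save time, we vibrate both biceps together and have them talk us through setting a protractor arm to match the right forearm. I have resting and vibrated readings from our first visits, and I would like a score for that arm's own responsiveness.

Your readings arise because vibration excites muscle spindles, signalling a longer biceps, and the brain apparently also compares the two sides when forearms are aligned. Stimulating both can therefore lower your score by 2–3°, roughly 20%, even though clients judge one arm.

Remount the left trough about 90° outward, preserving its elevation, to remove most of that dependence. Score resting minus vibrated angle above horizontal, and keep earlier scores separate. The effect's size is uncertain in older adults, so check it by comparing left vibration on and off with each trough position.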